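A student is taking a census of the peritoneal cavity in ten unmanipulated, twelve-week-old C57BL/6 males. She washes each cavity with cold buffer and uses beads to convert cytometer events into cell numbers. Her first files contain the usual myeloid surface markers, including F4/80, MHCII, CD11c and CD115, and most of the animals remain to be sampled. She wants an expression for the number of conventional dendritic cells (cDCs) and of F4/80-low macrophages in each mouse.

The events arise from two supply routes. Monocytes depend on CCR2 and mature into macrophages, while cDCs depend on Flt3L. Both routes can yield cells displaying CD11c and CD115 together, so one position on the plot can hold two lineages.

First isolate the relevant pool. From live CD45+ singlets negative for CD3, CD19, Ly6G and Siglec-F, remove F4/80-high macrophages and Ly6C+ MHCII− monocytes. Plot CD115 against CD11c for the F4/80-low MHCII+ cells.

Let A be the CD115+ CD11c− count. These cells are replenished through CCR2 and are all counted as macrophages. Let B be the CD115− CD11c+ count, which represents cDCs and includes the few lacking CD11b. Let D be the double-positive count, and report double negatives separately.

If a fraction p of D is macrophage, the totals must be:

Macrophages = A + pD

cDCs = B + (1 − p)D

Calling everything with CD115 a macrophage silently sets p to 1. That moves (1 − p)D cells from the second total into the first.

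Finding p requires a marker that follows origin within D. CD64 does not, and CD206 does so only partly, but intracellular RELMα marks the CCR2-dependent cells. The student should therefore stain surfaces cold to retain CD115, fix, permeabilize and stain RELMα. With the boundary set by an identically handled fluorescence-minus-one control, p is the RELMα+ share of D, measured anew in each animal.

The derivation assumes that RELMα reports origin faithfully. Population A should show clear staining, while B and Ly6C+ monocytes should show almost none. Any Ly6C+ cells among the RELMα− double positives are probably immature monocyte descendants. If separation is poor, she can only bound macrophages between A and A + D, and cDCs between B and B + D.

The cDC identity is a population-level inference from thin evidence. Inflammation or type 2 cytokines can break the assumption, so those conditions require fresh tests of CCR2 or Flt3L dependence.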